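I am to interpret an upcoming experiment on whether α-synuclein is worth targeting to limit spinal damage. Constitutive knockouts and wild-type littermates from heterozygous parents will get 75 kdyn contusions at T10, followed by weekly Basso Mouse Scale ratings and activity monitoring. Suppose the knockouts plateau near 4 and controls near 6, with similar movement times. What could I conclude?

Strain background is the usual objection, but these are littermates. I am more bothered that the intervention could act on the route from tissue to readout, because a change along that route gets attributed to its starting point. I remember that degrading the cofactors CBP and p300 can raise production of an introduced protein, possibly disguising its weaker binding to chromosomes.

My route runs from spared axons through dopamine-supported stepping, and here the error goes downward. Knockouts can show just this two-point deficit with better axon sparing and normal activity, probably because the injured cord needs drive that they cannot supply. I could report worse walking, but calling it greater damage might bury a useful target.

I will ask for both genotypes to be scored before and 15 minutes after the D1/D5 agonist SKF-81297, at 1 mg/kg intraperitoneally, on days 7 and 14. If only knockouts improve, briefly and without moving more, I will favour weak drive to surviving circuits, though that would not prove dopamine deficiency. Whatever the response, I will need axon counts to judge damage.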